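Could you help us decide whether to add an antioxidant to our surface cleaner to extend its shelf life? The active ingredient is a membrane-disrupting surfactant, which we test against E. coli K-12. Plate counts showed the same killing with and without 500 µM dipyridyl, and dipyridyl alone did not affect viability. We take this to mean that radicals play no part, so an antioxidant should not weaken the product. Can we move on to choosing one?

First establish that dipyridyl suppressed radicals. Even when harmless alone, it can increase radical signal, DNA damage and death with membrane-active agents, so unchanged counts might hide protection. Findings vary between compounds, so check yours.

Measure survival and hydroxyphenyl fluorescein fluorescence with and without surfactant at 0, 250 and 500 µM dipyridyl, including unstained controls. Persistent killing argues against radicals only if fluorescence in co-treated cells returns to baseline. Cross-check anaerobically without chelator, where undiminished killing means reactive oxygen is unnecessary. It could still contribute in air, so also test the finished formulation.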